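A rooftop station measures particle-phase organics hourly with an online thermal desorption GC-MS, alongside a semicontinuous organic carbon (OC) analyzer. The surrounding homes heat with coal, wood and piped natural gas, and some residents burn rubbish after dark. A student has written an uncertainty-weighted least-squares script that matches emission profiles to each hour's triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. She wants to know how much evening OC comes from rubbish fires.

**1. Which easily overlooked profile must go into her base run?**

She must include natural gas, because it is burned locally and can supply much of a fitted PAH while emitting little OC. She should judge it by F × S/C, where F is its marker-to-OC ratio, S its OC and C the measured marker.

**2. Why won't triphenylbenzene keep the rubbish estimate steady without it?**

With hourly data, as with filters, the solver compromises among all fitted compounds. To take over a PAH from gas, rubbish needs extra OC of roughly S_gas × F_gas/F_rubbish. That ratio can be large, so losing a percent or two of OC from gas can lift rubbish by around half.

**3. How should she test her result?**

She should refit the same hours without gas, compare every source and look for overpredicted triphenylbenzene. Similar R² and χ² do not show that the estimates agree, and less unexplained OC does not show improvement. The effect's size is poorly established, so she should report her own sensitivity beside the gas-inclusive result.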